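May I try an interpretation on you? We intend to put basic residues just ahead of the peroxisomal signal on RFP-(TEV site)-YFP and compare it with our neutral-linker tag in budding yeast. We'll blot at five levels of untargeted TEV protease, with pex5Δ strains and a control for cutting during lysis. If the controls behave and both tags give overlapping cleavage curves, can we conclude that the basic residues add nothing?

Consider what is supposed to stop the clock in this assay. Crossing a membrane stops a reaction only if the reactants get separated, and a route open to whole protein complexes may deliver them together. Total product can then be much the same however quickly the crossing happens.

Here the protease probably holds on to the reporter through import and cleaves within the peroxisome. Your controls can't exclude that: one abolishes import, and the other concerns events after harvest. Curves can overlap at every protease level even when one tag delivers about ten times as much reporter ahead of cleavage. Since nearby basic residues generally help import, you might be discarding the better tag.

To reach a conclusion, ask where the red fragment lies. It can only be concentrated in peroxisomes if it was still joined to the tag on entry. Take confocal images across your series, adding a no-protease sample, in which RFP should be punctate. YFP should be punctate throughout and will define your mask. At a common level with measurable RFP in both places, subtract background and calculate the peroxisome-to-cytosol brightness ratio. Keep the basic linker if its ratio is higher, and confirm the advantage on your real cargo.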